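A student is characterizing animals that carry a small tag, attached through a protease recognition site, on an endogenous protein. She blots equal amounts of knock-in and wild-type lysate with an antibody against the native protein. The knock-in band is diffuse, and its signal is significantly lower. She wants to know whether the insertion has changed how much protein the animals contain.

The diffuse band appears only where the protein is tagged, which raises doubt that the two forms are detected equally.

**1. Why does statistical significance not settle her question?**

It shows that the signals differ. Even a small tag can smear a band and lower its measured signal at normal abundance, and that bias would recur in every knock-in animal, however evenly she loads.

**2. Which experiment should she do next?**

She should divide undenatured lysates from both genotypes into protease and mock aliquots and incubate them alike. Digestion is complete when the protein has lost its tag signal and runs as one band near wild type. She then denatures and blots all four conditions together, probes the retained portion, and normalizes whole band regions to loading. Protease should not change the wild-type signal.

**3. Which number estimates abundance?**

She should use mean knock-in signal divided by mean wild-type signal after cleavage, with a confidence interval across animals. A rise to about one indicates an artifact, and a persistently low value suggests real loss. Since the evidence for this artifact comes from one protein, she should confirm by immunostaining.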